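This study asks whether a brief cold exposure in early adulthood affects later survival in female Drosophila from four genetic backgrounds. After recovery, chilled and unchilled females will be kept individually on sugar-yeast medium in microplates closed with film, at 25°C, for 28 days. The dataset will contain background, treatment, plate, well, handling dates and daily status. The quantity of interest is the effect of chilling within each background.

Each recorded death will arise from the fly's own condition or from an accident of its housing. Under film, moisture from the medium condenses and pools, and this appears to matter more over weeks than food drying out. Because backgrounds can differ in tolerance, weekly plate changes could distort the apparent effect of chilling differently in each. Death dates alone cannot reliably separate these causes, so the principal control is built into data collection.

**Transfer schedule.** All groups will receive new plates every 2–3 days, giving about eleven transfers. Any staffing shortfall will be met by running fewer plates. Larger wells will not be substituted, as they fail to improve survival and may lower it at older ages.

**Preparation.** We will use 96-well plates containing about 170 µL of medium per well, cooled and surface-dried before closure. Females will be aspirated through cross-shaped cuts into the same positions. Air will be circulated and lighting kept uniform.

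**Housing diagnostics.** Droplets and wet or adhering bodies will be logged at transfers. Before testing treatment, we will compute, by background, q(k) = deaths on day k after transfer / females alive at the start of that day. Recurring increases within cycles, followed by decreases on fresh plates, will be reported as a probable housing effect.

**Primary analysis.** We will present Kaplan–Meier curves and fit a Cox model with treatment, background and their interaction, accounting for plate. Escapes and day-28 survivors will be censored.

**Amendments.** A longer interval will require a full 28-day pilot of weekly and 2–3 day changes in every group, with replicate plates and conventional vials. The least tolerant group will determine the common schedule. Background differences that diminish with frequent transfers will be treated as suspect.

**Limitations.** Support for this schedule is confined to males of a few strains, and the role of condensation is inferred. We will not assume that plate survival equals full lifespan.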